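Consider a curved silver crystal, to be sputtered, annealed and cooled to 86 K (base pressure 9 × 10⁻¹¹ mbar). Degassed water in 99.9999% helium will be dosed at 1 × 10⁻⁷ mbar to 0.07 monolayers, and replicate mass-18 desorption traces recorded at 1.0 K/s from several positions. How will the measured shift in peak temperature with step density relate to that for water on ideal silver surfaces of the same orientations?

With only 0.07 monolayers of water, I want to check whether anything else can reach the steps in comparable amounts. At 9 × 10⁻¹¹ mbar, background gas arrives at roughly 3 × 10⁻⁵ monolayers per second, or a few hundredths of a monolayer in twenty minutes. That would matter if it were carbon monoxide and it stayed. But CO binds to silver by only about 0.1 to 0.2 eV, giving a residence time of roughly a tenth of a second or less at 86 K. Its steady coverage is then a few millionths of a monolayer at most, far too little to block the steps. Helium will not stick, and its one part per million of impurities adds only about 10⁻¹³ mbar.

Background water does stick. If it makes up a fraction of the residual gas, I estimate a few thousandths of a monolayer over ten minutes. That is small beside the dose and similar across the crystal, and the integrated traces would reveal any important variation in coverage.

Could the ramp outrun thermal equilibration? Heat crosses a few millimetres of silver in roughly 0.05 s, so local lags should be around 0.05 K, well below a shift of a few kelvin. Water is also mobile enough to find steps on narrow terraces well before it desorbs.

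I therefore expect the measured shift to follow that for ideal surfaces of the same orientations closely, in both direction and approximate size, with peaks moving modestly higher as step density rises. Residual defects at the flat centre and averaging over the sampled width may soften the trend slightly. The comparison applies at the same coverage and heating rate, since the peaks describe hydrogen-bonded water clusters, and I see no need for a contamination correction.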